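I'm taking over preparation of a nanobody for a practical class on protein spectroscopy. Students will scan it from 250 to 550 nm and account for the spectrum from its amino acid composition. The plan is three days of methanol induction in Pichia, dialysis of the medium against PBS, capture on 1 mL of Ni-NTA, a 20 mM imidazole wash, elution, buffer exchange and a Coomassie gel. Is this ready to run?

The quality check and the intended use measure different things. My gel detects proteins, while the students will detect everything that absorbs light. I'd normally trust dialysis and washing to dispose of small molecules, but one that holds on to the protein gets carried through every such step.

That is a real prospect with this host. Nanobodies secreted during methanol induction can emerge strongly yellow while looking over 90% pure on a gel. The pigment is probably held by several forces at once, and raising the salt to 1 M doesn't release it. The class would find a broad hump near 400 nm that no amino acid explains, and might decide that nanobodies have a cofactor.

The plan needs a small trial first, with and without an LDAO detergent wash, which decolorizes nanobodies with no evident loss of protein. Triton X-100 fails at this, so I'll order LDAO. I'll compare spectra at matched concentrations and check the wash for protein on a gel.

If the untreated portion shows the hump, the full preparation will get 20 mL of 1% LDAO after the imidazole wash, then 30 mL without detergent, which is 20 and 30 column volumes. Both will be in 20 mM Tris, 150 mM NaCl, pH 8.0. I'll elute with 300 mM imidazole and hand out only colorless protein with no detectable absorbance at 350–500 nm.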